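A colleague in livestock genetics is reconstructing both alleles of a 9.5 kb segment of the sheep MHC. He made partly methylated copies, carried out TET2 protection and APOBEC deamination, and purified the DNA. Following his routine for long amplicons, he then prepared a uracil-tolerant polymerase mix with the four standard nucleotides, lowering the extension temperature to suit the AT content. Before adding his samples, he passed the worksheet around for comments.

Replace half the dCTP in this PCR with 5-methyl-dCTP. The worksheet should list 100 µM of each, alongside dATP, dGTP and dTTP at 200 µM apiece. As written, it treats methylation as finished business after the initial copying. Yet TET2/APOBEC products approaching 10 kb can amplify poorly or not at all until the methylated nucleotide is supplied again. His cooler extension cannot be relied on as a substitute. The change leaves base pairing, and hence the C-to-T patterns, intact.

He should confirm that his enzyme incorporates the analogue, and begin with extension at 65–68 °C for 10–15 minutes. The mix he has already made can serve as the control. That control matters because support for the fix is limited, and neither the gain nor the ideal proportion is known for his locus.

Aliquots taken from 15 to 30 cycles will show when there is enough 9.5 kb product. If the band stays weak, he should adjust the methylated share first and revisit extension temperature afterwards. The methylated amplicon may also require stronger denaturation.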